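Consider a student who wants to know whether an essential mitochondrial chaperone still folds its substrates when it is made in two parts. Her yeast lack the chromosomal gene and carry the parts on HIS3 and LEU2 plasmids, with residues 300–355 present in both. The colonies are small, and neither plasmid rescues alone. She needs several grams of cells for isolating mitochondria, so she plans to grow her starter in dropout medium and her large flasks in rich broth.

Those large flasks need dropout medium too. Survival demands a working chaperone, however the cell obtains it. Recombination across the repeated segment can probably restore the whole gene, and the faster cells that result would make her defect look too mild. Even one unselected night may suffice. She should leave out histidine and leucine at every stage, from plate to harvest, and get her yield from extra volume. Because this warning rests on limited observation, and recombinants may retain both markers, she should also immunoblot each preparation and reject any showing full-length chaperone.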